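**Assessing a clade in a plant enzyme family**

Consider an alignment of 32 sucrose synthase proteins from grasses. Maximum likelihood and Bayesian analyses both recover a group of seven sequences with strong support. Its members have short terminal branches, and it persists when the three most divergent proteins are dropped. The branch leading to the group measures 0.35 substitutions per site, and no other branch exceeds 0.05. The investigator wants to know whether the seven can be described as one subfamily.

A group of slowly evolving proteins deserves suspicion when it rests on a short internal branch among much longer neighbors. The faster lineages can then attract one another, leaving the slow ones together merely because they retain ancestral residues. In that setting, one ranks divergence independently of the tree and asks whether the ranking predicts the group.

Here the proportions are reversed. The stem is at least seven times as long as any other branch, so many substitutions separate the seven proteins from the rest, and there are no long neighbors to be drawn together. The ordinary assessment is appropriate, and it has five steps.

1. Inspect the alignment. Confirm that the columns distinguishing the group lie in well-aligned regions and do not come from faulty gene models.

2. Test each sequence's amino acid composition against the mean by chi-square. If any sequence fails, see whether omitting it changes the grouping.

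3. Select a well-fitting substitution model with rate variation among sites, and confirm that support holds under a reasonable alternative. Check that independent Bayesian runs have converged.

4. Vary the sampling. The most divergent proteins have already been removed, so add any available homologs from poorly represented grasses. Include suitable outside sequences to confirm that the root falls outside the group, since an unrooted split does not by itself establish a clade.

5. Report the group with its support values, its stem length, and the models and samples tried. Mention any shared indels or intron positions as corroboration.

If these checks hold, describe the seven proteins as a subfamily, with the provisional confidence due to any single gene tree. Their short terminal branches give no reason for further rounds of divergence ranking.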